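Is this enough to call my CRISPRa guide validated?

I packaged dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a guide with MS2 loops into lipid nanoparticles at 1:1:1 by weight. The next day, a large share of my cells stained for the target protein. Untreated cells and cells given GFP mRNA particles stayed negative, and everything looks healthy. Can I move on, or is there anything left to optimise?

Your result is inconclusive about the guide. Too much MS2-p65-HSF1 (MPH) can switch on a promoter with no targeting guide, although it has no DNA-binding domain. Neither of your controls contains MPH, so neither would show this.

Try 0.8 : 0.00625 : 1 by weight for dCas9-VP64 : MPH : guide. Your mix has over 100 times that much MPH per unit of guide, so a fivefold cut leaves a big excess, and diluting everything leaves the ratio unchanged.

Make separate particles for each RNA. Give 100,000 cells 80 ng of dCas9-VP64 mRNA and 100 ng of guide, with MPH ranging from 100 ng down to 0.1 ng, including 0.6 ng and none. Duplicate the series with a scrambled MS2-loop guide, and subtract its percentage positive from your guide's. Keep the smallest MPH dose that gives nearly the widest gap with scrambled close to untreated.

Then package the three together, titrate the total dose and check scrambled again. The suggested ratio hasn't been widely tested, and your promoter may show little background, but this series will tell you.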